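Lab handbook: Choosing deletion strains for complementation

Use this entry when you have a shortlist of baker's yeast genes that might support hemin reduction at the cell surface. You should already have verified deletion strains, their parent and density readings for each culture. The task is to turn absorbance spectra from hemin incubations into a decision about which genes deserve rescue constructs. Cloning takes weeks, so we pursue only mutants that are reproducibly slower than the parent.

The decision depends chiefly on how much pyridine touches the cells. The 40% reagent used for total heme creates additional ferrous signal, probably through membrane damage, and could conceal a defective mutant.

1. **Exclude oxygen and ferricyanide.** Both oxidize ferrous heme, so use fresh, deoxygenated reagents in the chamber.
2. **Start matched incubations.** For each time point, put 5–10 OD600 units of washed cells in 500 µL phosphate-buffered saline (PBS) with 5 µM hemin. Sample across several hours, keeping the pellets because hemin clings to them.
3. **Extract for 1–2 minutes in 600 µL of 10% pyridine in 0.2 M NaOH.** This is the critical step. Signals are reasonably stable at 10–20% pyridine despite the alkali. Longer soaking, beads and sonication risk spilling cellular reductants.
4. **Centrifuge immediately at top speed.** The yeast must be gone before more pyridine arrives.
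5. **Adjust the extract to 20% pyridine.** Add 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH to 500 µL supernatant, so that every strain is read under identical conditions.
6. **Seal 900 µL in a cuvette inside the chamber.** Record four 500–600 nm scans within 15 minutes. An increase points to leakage, and a decrease points to air.
7. **Rescan with 10 µL of 0.5 M dithionite in 0.5 M NaOH added.** This supplies the total. From blanked, baseline-corrected spectra, calculate percent reduced as 100 × A557 before / A557 after.
8. **Fit slopes against incubation time.** Endpoints exaggerate sustained activity because up to about a fifth can appear reduced initially.
9. **Check controls, then choose.** Hemin alone should lack a ferrous peak, and activity should scale linearly with cell number. Advance mutants whose slopes consistently fall below the parent's.

Support for the pyridine choice is thin, and steady scans cannot exclude rapid reduction during extraction. For fragile mutants, test 10%, 20% and 40%, seeking the lowest with stable readings and sufficient recovery.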